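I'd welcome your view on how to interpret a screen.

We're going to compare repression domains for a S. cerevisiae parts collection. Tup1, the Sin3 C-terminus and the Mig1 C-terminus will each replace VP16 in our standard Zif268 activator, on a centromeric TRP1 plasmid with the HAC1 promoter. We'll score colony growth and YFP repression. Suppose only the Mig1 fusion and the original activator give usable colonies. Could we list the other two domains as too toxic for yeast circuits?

Every candidate in your screen shares one targeting module, and that module is not very selective. When a silencing activity is carried to many accidental sites, the damage depends on where it is taken as much as on what it is. Varying only the cargo can't separate the two.

Your carrier, Zif268, recognises just nine bases, and it probably brings corepressors to essential genes that happen to lie near a match. VP16 wouldn't silence those genes, so its success doesn't clear the carrier. You would be discarding Tup1, an excellent part, because of its partner. You might also favour Zif268–Mig1, which does grow but splits cells into repressed and unrepressed populations.

The most you could list as toxic is those two particular fusions. Although yeast accepts Zif268 in an activator, joining it to Tup1 or the Sin3 C-terminus leaves colonies unpickable after a week, even with your promoter and plasmid. The evidence is qualitative, but both domains allow normal growth on TetR, whose operator is 19 bases long.

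Run the comparison on TetR. Place each domain after a linker with an SV40 nuclear localisation signal, keep HAC1, and give the reporter four tet operators. Measure against that reporter without repressor. Expect colonies in two or three days, strong repression from Tup1 and Mig1 residues 123–504, and much less from Sin3.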